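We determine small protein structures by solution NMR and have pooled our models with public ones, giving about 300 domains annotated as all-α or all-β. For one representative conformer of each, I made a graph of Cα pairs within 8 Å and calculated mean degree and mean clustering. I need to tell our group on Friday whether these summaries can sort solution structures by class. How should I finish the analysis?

A quick verdict from those graphs would probably dismiss two useful summaries. An 8 Å radius closes triangles in sheets as well as helices, whichever instrument supplied the coordinates. The contrast appears near 5.5 Å, then disappears by 5.0 Å as the graphs thin to little more than backbone.

Before Friday, repeat the calculation across 5.0–8.5 Å, sampling every tenth of an ångström in the lowest ångström and preserving sequential contacts. Use k = 2 × edges/residues, and let C be the average proportion of a residue's neighbour pairs that are themselves joined. Fit class against k and C by logistic regression for each radius. Select the radius with training families, then present helical and sheet accuracies on unseen families, together with the span of radii that worked.

Support for this window comes from high-resolution, ligand-free crystal structures, so its position needs confirming for NMR. Rerun several conformers per domain and see whether assignments flip. If they do, and your side chains are well defined, test graphs limited to chain links, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides, which are less sensitive to cutoff choice.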